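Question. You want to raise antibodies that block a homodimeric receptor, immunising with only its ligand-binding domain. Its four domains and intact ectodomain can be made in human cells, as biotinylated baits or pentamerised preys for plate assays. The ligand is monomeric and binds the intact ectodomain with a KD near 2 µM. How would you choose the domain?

Model answer. Missing glycosylation is a small concern, since the proteins come from human cells. More important is that each candidate is cut from a paired structure. A piece can keep its binding site yet fail a test, possibly because that test depends on the original assembly. Choosing among these four by plate signal could therefore eliminate the very immunogen we want.

An isolated domain of a homodimer can be negative as both bait and pentamerised prey, yet bind with roughly intact affinity when immobilised for surface plasmon resonance (SPR). The reason and frequency are unknown, so I would run SPR on all four, whatever any plate showed. I would capture them on streptavidin at equal molar amounts, alongside intact ectodomain and a tag-only reference, and inject freshly gel-filtered ligand from 0.2 to 20 µM. I would immunise with the domain giving specific, saturable binding near the intact KD, considering larger or dimerised immunogens only if all four failed.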